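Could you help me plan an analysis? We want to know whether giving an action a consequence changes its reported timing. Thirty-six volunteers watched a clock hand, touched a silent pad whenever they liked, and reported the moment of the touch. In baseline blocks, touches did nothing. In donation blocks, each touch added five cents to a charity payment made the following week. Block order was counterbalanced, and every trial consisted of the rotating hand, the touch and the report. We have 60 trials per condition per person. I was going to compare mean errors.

A hasty result would mistake the raw error in donation blocks for the effect, when it also includes each person's usual bias in reading the clock. Your baseline comparison handles that, so go ahead.

Mean shifts become ambiguous when a trial contains both an action and an outcome, such as a tone. People can then report the wrong event, moving the mean by roughly their error rate times the delay, and trial-level model comparison is needed. Your trials contain only the touch to be timed. The payment comes a week later and supplies no competing clock position, so there is no wrong-event mixture to fit.

1. Calculate reported minus actual touch time, allowing for wraparound on the dial.
2. Apply your planned quality checks equally to both conditions.
3. Subtract each volunteer's baseline mean from their donation mean.
4. Plot those differences, test them against zero with a t-test, and give the mean and its 95% confidence interval.

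A reliably positive difference means that touches were reported later when they earned a donation, and a negative one means they were reported earlier.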